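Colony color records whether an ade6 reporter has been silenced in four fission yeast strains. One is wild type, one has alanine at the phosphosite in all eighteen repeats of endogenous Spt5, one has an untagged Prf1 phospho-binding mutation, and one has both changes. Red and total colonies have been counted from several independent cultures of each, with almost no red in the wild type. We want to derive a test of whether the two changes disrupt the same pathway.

A double-mutant test assumes that the strain differs from wild type in exactly two ways. That fails when a phosphosite allele is built on a shortened array, since the lost repeats are a third change that can convert epistasis into synergy. Here the allele has eighteen repeats, the native number, so the assumption holds and these four strains suffice.

Each colony is either silenced or not, so a culture's red fraction estimates the probability of silencing. Let that probability be a for the Spt5 mutant and b for the Prf1 mutant. The wild-type background is small enough to ignore.

Suppose the mutations open independent routes to silencing. A double-mutant colony stays white only if it escapes both, which happens with probability (1 − a)(1 − b). Its chance of being red is therefore 1 − (1 − a)(1 − b), or a + b − ab.

Suppose instead that both mutations disable the same step. Once the stronger one has acted, the weaker has little left to remove, and the expected red fraction is about max(a, b).

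The procedure follows from these two predictions.

1. Divide red by total colonies for every culture, and average within each strain.

2. Compute both predictions from the single-mutant means.

3. Estimate the double mutant's departure from each prediction, with an interval that includes variation among cultures in both singles and the double.

4. If both predictions fit, call the result unresolved and add cultures. This is likely when silencing is rare, because the predictions then lie close together.

5. If only max(a, b) fits, conclude that the data support a shared pathway, especially alongside binding evidence. If the double clearly exceeds that value and meets or surpasses independence, favor separate contributions, remembering that two partial-function alleles in one pathway can also synergize.

The assignment can be made directly from these strains.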